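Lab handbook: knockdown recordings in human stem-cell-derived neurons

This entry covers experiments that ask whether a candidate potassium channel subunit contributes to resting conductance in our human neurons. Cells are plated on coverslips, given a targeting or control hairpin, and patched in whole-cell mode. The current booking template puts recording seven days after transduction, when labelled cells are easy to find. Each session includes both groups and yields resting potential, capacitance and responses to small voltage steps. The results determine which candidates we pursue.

The template sets the recording date by reporter brightness, which does not establish electrical maturity. In mouse cerebellar granule cultures, DPP6 knockdown changes conductance much more once the cells stabilise, at about two weeks, than at days 8–10. That evidence is limited, and our cells and targets need their own timetable.

1. Pilot control and knockdown cells at several ages counted from plating. Allow for many weeks, because human neurons often mature slowly.

2. Find when controls fire repetitively without sodium channel blockers and their resting potential and input resistance stop trending. This identifies the plateau independently of the result we hope for.

3. Fix the recording window on that plateau before the main experiment. Age-matched controls correct for drift, but cannot recover an effect that has not developed, so earlier recording could eliminate a real candidate.

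4. Arrange feeding and spare coverslips to reach that window. Add batches if you need more cells, since starting sooner may dilute the effect.

5. Interleave the groups so that they share daily variation, and compare G = ΔI/ΔV near rest.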